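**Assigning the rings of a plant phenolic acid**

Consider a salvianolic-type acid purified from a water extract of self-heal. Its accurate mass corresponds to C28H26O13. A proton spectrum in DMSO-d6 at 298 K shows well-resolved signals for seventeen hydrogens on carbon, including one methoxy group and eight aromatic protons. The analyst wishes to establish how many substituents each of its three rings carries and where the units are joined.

It is tempting to distribute the eight protons among the rings and put substituents everywhere else. For this class, however, the visible count sets only a lower limit. Aromatic and oxymethine resonances may broaden beyond detection while their neighbours remain narrow, making the molecule seem more substituted than it is. Carbon resonances can also be lost, so an empty region in a room-temperature HSQC does not prove that a C–H group is absent. Proceed as follows.

1. Calculate missing H = formula H − observed C–H − exchangeable H. In this example, nine hydrogens are either exchangeable or unseen, and subtraction alone cannot say which.
2. Integrate against a sharp one-proton resonance and pair up the couplings. An aromatic doublet of doublets near 8 and 2 Hz implies both an ortho and a meta neighbour.
3. Add a few microlitres of D2O to the same sample and repeat the spectrum. This is the essential step. Although D2O is normally used to remove OH and COOH signals, here the purpose is to find new ones. Recount, including any broad peaks that emerge.
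4. Where carbons or correlations are still lacking, acquire HSQC and HMBC near 328 K and obtain carbon shifts from the cross-peaks.
5. If lines remain broad, try methanol-d4 or acetone-d6, retaining the conditions that give the fullest spectrum.
6. Now assign substitution and join the units by HMBC. Use NOESY to locate an ether linkage that gives no HMBC correlation.

A finished assignment accounts for every atom and every coupling. Recovery with D2O is only sparsely documented, so treat the amount and temperature as starting points and compare spectra before and after each change. No fixed number of recovered protons should be expected.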